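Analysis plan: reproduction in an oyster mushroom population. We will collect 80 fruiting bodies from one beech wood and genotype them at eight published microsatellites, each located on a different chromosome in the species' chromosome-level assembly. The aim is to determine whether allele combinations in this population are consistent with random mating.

The usual first choice is to clone-correct and test the standardized index of association, r̄d, using every marker. That can mislead when separately named markers overlap in the genome, as they can in a published fungal panel, because counting the same DNA twice is likely to raise r̄d toward apparent clonality. Our eight markers occupy eight chromosomes, so they cannot overlap or be physically linked. We will therefore define multilocus genotypes from all eight, retain one sample per genotype, and test r̄d with 999 permutations.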